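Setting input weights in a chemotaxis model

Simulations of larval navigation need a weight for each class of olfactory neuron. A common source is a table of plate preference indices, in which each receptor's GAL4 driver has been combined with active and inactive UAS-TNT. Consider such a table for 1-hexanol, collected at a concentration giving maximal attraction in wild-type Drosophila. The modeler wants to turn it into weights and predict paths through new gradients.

Weights taken straight from active-minus-inactive differences may credit irrelevant neurons, because the active strain can apparently depress attraction without GAL4, even when backcrossed and tested at a saturating dose. No general size is established, so measure this locally.

Add driverless crosses of both TNT lines. Repeat the assays at the lowest concentration where all controls, especially active TNT alone, show robust, similar attraction. Accept a contribution only when silenced larvae differ from both active TNT alone and their inactive counterpart. Base its weight, for that concentration only, on the active-minus-inactive difference with the driver minus the same difference without it.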